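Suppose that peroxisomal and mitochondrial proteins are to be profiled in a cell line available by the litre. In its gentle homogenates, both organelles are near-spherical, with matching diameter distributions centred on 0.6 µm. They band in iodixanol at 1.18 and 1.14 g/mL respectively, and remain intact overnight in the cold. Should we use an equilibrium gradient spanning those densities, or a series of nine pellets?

A gradient's appetite for cells is the usual objection, but supply here is plentiful. The choice turns on what each method senses, since sorting by density alone can waste a useful contrast in size. That is probably why, in one gently lysed human line, finely stepped pelleting resolves this pair better than 8–18% iodixanol. Other laboratories' findings vary, so check the properties of the material in hand.

An advantage based on size requires unequal diameters, and these match. The squared diameter term in the sedimentation rate is the same for both, leaving only a modest difference in speed due to density. At equilibrium, by contrast, a gap of 0.04 g/mL yields distinct bands.

Choose the gradient. Clear the homogenate at 200 × g, run it to equilibrium, and collect fractions across both bands, identifying them with the customary markers.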